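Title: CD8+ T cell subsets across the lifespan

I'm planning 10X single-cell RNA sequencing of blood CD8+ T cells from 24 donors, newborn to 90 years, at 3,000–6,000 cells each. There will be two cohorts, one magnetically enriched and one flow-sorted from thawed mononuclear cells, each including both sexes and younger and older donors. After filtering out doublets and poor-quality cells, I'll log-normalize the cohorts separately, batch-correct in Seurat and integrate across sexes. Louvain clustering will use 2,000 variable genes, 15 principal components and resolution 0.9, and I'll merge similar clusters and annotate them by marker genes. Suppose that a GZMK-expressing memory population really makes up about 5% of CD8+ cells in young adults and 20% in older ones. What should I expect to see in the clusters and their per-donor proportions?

You should see a GZMK-expressing memory cluster shared across donors and both cohorts, rising from roughly 5% of CD8+ cells in young adults to roughly 20% in older ones, with scatter between individuals. Newborns should have very few of these cells and be overwhelmingly naive.

The population is easily large enough to resolve. Each young adult would contribute about 150–300 cells and each older adult about 600–1,200. Cell sampling adds only about 0.3–0.7 percentage points of error per donor, so most scatter will be biological. Fifteen principal components should capture the distinction from naive cells, marked by CCR7 and LEF1, and cytotoxic effectors, marked by GZMB and GNLY. Resolution 0.9 may split the population into neighbouring clusters that you then merge, and soft boundaries with other memory cells may shift the percentages slightly.

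Could the cluster instead reflect a donor or a preparation method? To create a false age trend, that effect would have to track age, or a few donors would have to supply most of the cells. Here both cohorts contain younger and older donors, you are correcting for batch, and a population this abundant will draw cells from many people. Such effects are unlikely to create or erase a fourfold difference.

Plot the GZMK fraction against age with one point per donor. Expect the rise in both cohorts, alongside a decline in the naive fraction.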